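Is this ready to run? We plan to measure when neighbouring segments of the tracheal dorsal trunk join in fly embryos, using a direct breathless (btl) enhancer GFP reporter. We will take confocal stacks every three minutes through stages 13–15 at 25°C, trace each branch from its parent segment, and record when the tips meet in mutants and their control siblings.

You are relying on one marker to show one tissue, so it is fair to ask what else lights up. Markers are often shared more widely than advertised, and when brightness alone decides which cells count, outsiders get counted too.

That is what spoils btl as a sorting label. It is active in amnioserosa, lateral ectoderm and endoderm, on top of trachea and midline, and a sorter takes any cell that is bright enough. Expect only about twofold trachealess enrichment from such a sort, and a mixture that midline subtraction cannot resolve.

Your embryos stay intact, however, and you trace each branch from its origin. Shape and continuity identify the cells independently of their brightness, and a sheet of amnioserosa won't pass for a dorsal trunk. This is the job that the enhancer is good for, so record and score the movies as planned.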